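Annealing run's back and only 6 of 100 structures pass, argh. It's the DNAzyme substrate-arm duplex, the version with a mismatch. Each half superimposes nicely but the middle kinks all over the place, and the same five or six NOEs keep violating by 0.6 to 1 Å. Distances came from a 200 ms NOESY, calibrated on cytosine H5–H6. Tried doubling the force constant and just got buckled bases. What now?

Restore the original force constant, because those distances are probably wrong or mutually incompatible. Check these in order:

- Spin diffusion is likeliest at 200 ms. Remeasure at 50 to 80 ms, and meanwhile loosen suspect upper bounds to 5 or 6 Å.
- The mismatch may have two conformations. Look for broadening or doubling on cooling, and calculate each state separately if you find it.
- Peaks may overlap or be misassigned. Inspect each offender, and check for a strong H8–H1′ peak from a syn purine restrained as anti. If the mismatch is G–G, exchange between syn/anti and anti/syn can hide that peak, so try both models without distances from broadened peaks.

Today, rerun without the offenders, then add them back individually to locate the conflict. The kink may persist because NOEs define bending poorly. If the angle matters, measure RDCs in about 20 mg/mL Pf1 phage. Otherwise, report the halves superimposed separately.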